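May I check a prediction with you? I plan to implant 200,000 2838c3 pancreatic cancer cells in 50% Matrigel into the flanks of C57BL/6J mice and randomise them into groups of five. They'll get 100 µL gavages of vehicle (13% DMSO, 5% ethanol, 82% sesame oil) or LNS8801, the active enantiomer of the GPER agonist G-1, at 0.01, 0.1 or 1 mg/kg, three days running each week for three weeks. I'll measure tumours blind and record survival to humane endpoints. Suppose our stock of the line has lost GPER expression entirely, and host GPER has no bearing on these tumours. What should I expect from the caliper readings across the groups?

Let's start with what this dosing design relies on: a tumour that responds through GPER. We have removed that receptor from the cancer cells and ruled out a host contribution, so any real separation between groups would need another target.

Could LNS8801 have one at these doses? G-1 can disrupt microtubules and slow growth independently of GPER at around micromolar concentrations in culture, and other receptors are conceivable targets. Our top dose gives a 20 g mouse 20 µg, or roughly 50 nmol. Even instant, complete absorption with even distribution would give only about 2.5 µM total drug. Gradual uptake from oil, metabolism and extensive binding of this lipophilic compound should leave free levels at roughly tens of nanomolar or less, with the other doses tenfold and a hundredfold lower. We would need sustained exposure far above that for the known toxicity, and nothing here points to another receptor sensitive enough to alter growth.

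Then we ask whether this material suits calipers, which assume a compact lump made mostly of tumour. Our early lumps will include Matrigel, and 2838c3 tumours contain stroma and plenty of T cells, so size won't equal cancer cell number. But the plug matters less as the tumours grow, and these features are shared across randomised groups. The same goes for the DMSO, ethanol, sesame oil and gavage handling, so none should produce a dose trend.

We should therefore expect tumours to grow along overlapping curves in all four groups, with 0.01, 0.1 and 1 mg/kg looking like vehicle apart from ordinary scatter among five mice. We would expect no drug-related shrinkage or growth delay, and similar times to humane endpoints.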